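Correcting urine results for dilution is meant to make samples comparable, and is done by dividing by total dissolved material. Some signals don't dilute with the rest, however. After a participant drinks, the divisor falls and those signals seem to surge.

Splicing analysis on arrays makes a similar correction, subtracting a gene's overall change from each segment's change. When the software overestimates the gene's change, segments appear to move the opposite way. Both corrections introduce a trend of their own, and we ask histology users to watch for this.

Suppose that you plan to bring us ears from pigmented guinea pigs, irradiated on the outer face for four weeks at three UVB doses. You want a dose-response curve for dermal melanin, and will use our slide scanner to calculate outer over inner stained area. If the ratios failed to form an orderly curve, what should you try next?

Each point would combine two tissues, either of which might respond to dose. When the reference has its own curve, the quotient need not resemble the response you want. Your inner face is the equivalent of the dissolved material or the gene estimate. If it loses pigment, you will overstate the gain, perhaps by a different amount at each dose.

In C57BL/6J mice, repeated UVB on one ear face lowers shaded dermal melanin below control levels and leaves the total near normal. For guinea pigs this is only a suspicion, and rescanning won't settle it. Include sham-irradiated animals matched for age and ear colour, and let us stain all groups together. We will measure dermal melanin area per millimetre of ear. Plot the outer face, inner face and sum against dose, each relative to shams. A stable inner face should stay at its sham value throughout.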